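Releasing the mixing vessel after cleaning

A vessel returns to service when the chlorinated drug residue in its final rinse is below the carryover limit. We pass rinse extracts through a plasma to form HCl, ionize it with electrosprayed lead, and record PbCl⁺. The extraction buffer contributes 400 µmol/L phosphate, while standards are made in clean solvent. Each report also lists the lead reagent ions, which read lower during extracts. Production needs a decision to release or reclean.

1. Do not normalize to reagent ions, because this could fail a clean vessel. With lead and phosphorus, their depletion overstates chlorine signal loss roughly threefold. Lead favors chloride, as its aqueous formation constants suggest, and the PbH₂PO₄⁺ formed probably still ionizes HCl.
2. Measure equal chlorine standards in buffer and solvent, subtracting blanks. Their ratio, buffer over solvent, gives the response actually retained.
3. Divide residue results by that ratio to correct only the real loss.
4. Confirm spike recovery in an extract before applying the limit, because the evidence comes from model compounds.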